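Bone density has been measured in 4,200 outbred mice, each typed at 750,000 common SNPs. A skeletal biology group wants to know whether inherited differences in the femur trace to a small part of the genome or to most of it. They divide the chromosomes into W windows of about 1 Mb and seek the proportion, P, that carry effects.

Each measurement sums causal effects and noise. Markers merely tag the causes, so true P is independent of marker density. However, when markers vastly outnumber mice, empty windows can plausibly fit noise, raising the included count w under a common variance. Draws from Beta(1 + w, 1 + W − w) then carry P towards one. Separate window variances make shrinkage imitate exclusion, so P barely moves.

Hence, estimate P with a common variance on about 50,000 evenly spaced markers, then fix it when fitting them all. This argument is heuristic, so verify recovery by simulating known P.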